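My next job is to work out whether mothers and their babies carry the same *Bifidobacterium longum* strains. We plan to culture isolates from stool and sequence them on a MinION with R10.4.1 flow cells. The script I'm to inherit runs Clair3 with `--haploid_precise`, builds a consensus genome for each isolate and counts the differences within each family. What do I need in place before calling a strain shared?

These consensus genomes are made by pasting reported variants onto a reference, so anything the caller withholds turns into a reference base. That matters because, in R10.4.1 reads of *Klebsiella pneumoniae* ST323, this option silently withholds some good SNPs that Clair3 has tagged heterozygous. Whether my bifidobacteria behave that way is an open question, but I could end up overstating sharing.

So my priority is a second opinion from BCFtools on the unreported positions. I'll begin with mapping near 100× and, for a few families, run Clair3 with the flag on and off. Where BCFtools passes a site tagged heterozygous, I'll read the pileup for coverage, mapping quality and bases by strand.

If I find losses, I'd first try merging both tools' candidates from every isolate and tallying bases afresh in each. A variant goes back in if it prevails on both strands, maps uniquely and has typical coverage. Unclear ones get N.

Mapping sometimes loses to assembly, and sometimes beats it. I'll request Illumina reads for a handful of isolates to test both, and check polished assemblies for every borderline mother and baby pair.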